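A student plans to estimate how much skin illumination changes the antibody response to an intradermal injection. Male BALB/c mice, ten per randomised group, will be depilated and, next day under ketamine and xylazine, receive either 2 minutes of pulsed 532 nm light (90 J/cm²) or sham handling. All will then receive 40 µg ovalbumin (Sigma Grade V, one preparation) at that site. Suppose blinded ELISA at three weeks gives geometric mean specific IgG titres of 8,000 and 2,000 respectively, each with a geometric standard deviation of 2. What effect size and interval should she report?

If her estimate turned out to mislead despite randomisation and blinding, I would look first at the ovalbumin. Grade V material commonly carries endotoxin, which is an adjuvant, and the sham group cannot reveal whether light cooperates with it. However, both groups receive the same preparation and dose, so endotoxin cannot create a difference unless illumination changes the response, which would still be an effect of illumination. It could influence the size of the boost with cleaner antigen, but she is estimating the effect with this preparation.

The other candidate is local heating or mild injury, since the average irradiance is 0.75 W/cm². Albino skin lacks melanin, though haemoglobin still absorbs green light. Any resulting warming or inflammation would be part of how the treatment works, so it does not bias the comparison. Depilation and anaesthesia are shared by both groups.

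The calculation is simplest in log2 units. The difference between groups is 2, and each standard deviation is 1. The standard error is therefore √(1/10 + 1/10) = 0.447. With 18 degrees of freedom, t is 2.10, giving 2 ± 0.94, or 1.06 to 2.94, before converting back.

She should report that illumination increased the geometric mean ovalbumin-specific IgG titre at three weeks 4.0-fold relative to sham, with a 95% confidence interval of 2.1 to 7.7-fold. That estimate stands for male BALB/c mice given this Grade V preparation under these conditions.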